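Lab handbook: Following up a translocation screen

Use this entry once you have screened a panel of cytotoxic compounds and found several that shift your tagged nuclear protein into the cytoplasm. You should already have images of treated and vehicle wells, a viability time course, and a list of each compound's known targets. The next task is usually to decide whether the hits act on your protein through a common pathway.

1. Tag a similarly sized nuclear paralog in the same way, because the target alone looks alike after selective and nonspecific release. If the paralog shares the suspected regulation, substitute an unrelated soluble nuclear protein. Histones and lamins are too firmly anchored to serve.

2. Image both proteins with every hit, using matched cells and times that include points before rupture. Selectivity with one compound says nothing about the next.

3. Subtract background and divide integrated cytoplasmic signal by cytoplasmic plus nuclear signal. Compare changes with vehicle-well variation to exclude noise, and fractionate the endogenous proteins to exclude tag artifacts.

4. Sort the hits before consulting their known targets. Those moving only your protein are selective relative to the comparator, while those moving both are not target-specific. Pooling them can suggest a pathway that does not exist.

5. Pursue selective hits with inhibitors and genetics. Do this after sorting, since preventing death can also prevent general leakage.

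6. Check an inert nuclear reporter before calling the remaining hits leakage, because one comparator cannot establish the cause.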